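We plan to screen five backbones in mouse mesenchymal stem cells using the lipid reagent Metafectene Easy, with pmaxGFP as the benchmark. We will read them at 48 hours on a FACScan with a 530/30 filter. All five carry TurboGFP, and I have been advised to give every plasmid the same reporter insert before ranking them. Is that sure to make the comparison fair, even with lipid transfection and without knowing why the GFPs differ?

Yes, an identical insert takes the reporter difference out of the comparison. In mouse mesenchymal stem cells, with your reagent and optics, TurboGFP gives lower brightness and percent positive than the kit GFP. Stable aggregates and a better fit to the emission filter are possible reasons for the kit protein's advantage, but matching works whichever property is responsible.

It does not promise that your five will catch up, because backbones also differ in earnest. Expect CMV with a chimeric intron, for instance, to give about twice the readings of human EF1A.

If your five already share exactly the same TurboGFP insert, you need just one cloning step: put that insert into the kit backbone in place of its own GFP. Transfect all six together, adding original pmaxGFP and a nonfluorescent plasmid. Gate on intact cells, place the threshold using the nonfluorescent sample, and record the percentage and mean intensity of positives.

Rank your candidates against the TurboGFP version of the kit backbone, and start with the promoter and intron when improving any that still trail.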